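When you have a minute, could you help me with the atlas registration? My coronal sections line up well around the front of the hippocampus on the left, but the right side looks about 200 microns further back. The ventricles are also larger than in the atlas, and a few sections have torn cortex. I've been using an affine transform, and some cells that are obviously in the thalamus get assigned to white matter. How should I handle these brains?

It sounds as though the brains were cut slightly obliquely, which a 2D affine transform can't correct. I'd match them to a tilted atlas plane first, then add a gentle nonlinear warp for the ventricles. They should be perfectly usable.

QuickNII followed by VisuAlign does both steps for mouse or rat, and ABBA is convenient if your cells are already detected in QuPath. Adjust the left-right angle until landmarks match on both sides. A 200 micron offset between points 5 mm apart is only a little over two degrees. Check the dorsoventral tilt too, using the anterior commissure, habenula and front of the dentate gyrus. Keep one pair of angles per brain, since its sections share a cutting plane. For mouse, DeepSlice can give you a good starting alignment.

The enlarged ventricles are probably contributing to the thalamic errors by displacing nearby tissue. After the affine step, place perhaps 10 to 20 landmarks per section, concentrating on the ventricle walls, fimbria, internal capsule and thalamic border. Register on DAPI or Nissl with the cell channel hidden, so that the labeling can't influence the fit. Some ventricular mismatch is common after fixation, but check whether it tracks experimental group, in which case it may be a phenotype.

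For torn sections, mask the damage and align using intact structures, without stretching the remaining cortex to fill the outline. Record damaged regions as missing rather than zero, and calculate densities from the intact area. Badly torn sections can take their position from their neighbors.

Try this on one brain and inspect the overlays at boundaries where you placed no landmarks. If the outlines fit but cells are still misassigned, check that the cell coordinates and registration image use the same scale and orientation. If the thalamic border still won't fit, draw it by hand from the counterstain, blind to group. Avoid automatically moving white matter cells to the nearest nucleus, as that hides registration errors.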